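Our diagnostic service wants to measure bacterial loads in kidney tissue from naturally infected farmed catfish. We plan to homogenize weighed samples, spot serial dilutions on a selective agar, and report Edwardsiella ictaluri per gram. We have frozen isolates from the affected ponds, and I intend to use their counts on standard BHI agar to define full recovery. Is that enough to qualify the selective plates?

Change your reference medium first. Standard BHI can yield patches of E. ictaluri where single colonies should be, so a poor selective agar could pass your test. Supplement both media with filter-sterilized bovine liver catalase to 100 U/mL after cooling them to 45–50 °C. Spot the same suspension on each, and calculate recovery as the selective count divided by the nonselective count. Keep catalase in all plates used for tissue counts. Its benefit is known from only one strain, so include unsupplemented plates when first checking your isolates.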